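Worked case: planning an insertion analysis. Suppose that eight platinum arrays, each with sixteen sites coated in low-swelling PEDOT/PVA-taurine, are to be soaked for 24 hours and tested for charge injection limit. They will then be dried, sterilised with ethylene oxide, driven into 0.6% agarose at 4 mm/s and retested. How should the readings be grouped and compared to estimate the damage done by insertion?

More than one treatment lies between the two readings. A before-and-after difference collects the effects of everything in that interval, and no amount of replication will separate them.

This interval includes drying and sterilisation, which together are expected to lower the coating's limit, although the mechanism is unproven. Agarose insertion usually changes it little. The proposed comparison would therefore exaggerate insertion damage, perhaps prompting a needless redesign of the inserter.

The analysis needs a further measurement session, after sterilisation, aeration and full rehydration. Measure the limit directly, because charge storage capacity may not initially register the loss. Keep the phase width fixed throughout, say at 100 microseconds, and use the same endpoint, a cathodic polarisation of −0.6 V against Ag/AgCl after subtracting access voltage.

Average the sixteen sites within each array, giving eight replicates. For each, report the ratio of sterilised to fresh values as the effect of processing. To estimate the effect of insertion, divide the readings taken in agarose and after removal by that array's sterilised baseline.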